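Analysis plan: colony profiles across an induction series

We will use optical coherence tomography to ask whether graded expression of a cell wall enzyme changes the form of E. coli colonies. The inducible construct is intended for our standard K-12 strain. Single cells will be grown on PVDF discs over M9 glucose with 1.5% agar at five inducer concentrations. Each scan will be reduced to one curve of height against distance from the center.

Each scanned surface records both where cells grew and where they traveled. The agar's firmness does not immobilize bacteria on top of a disc, so flagellated cells produce uneven, inconsistent colonies. Collapsing these into radial curves can blur away a dose response, whichever instrument takes the scan.

**Strains.** The construct will go into a ΔfliC host, which lacks flagellin and grows symmetrically about its vertical axis. That host will be the control at every dose. We will retain *flu* and *fimA*, since reproducibility does not require their loss, which might itself change shape.

**Qualification.** The benefit is unquantified and has narrow support, so we will first scan motile and ΔfliC colonies at 24 hours. Radial averaging will proceed only if footprints are round and sections at different angles agree. Independent replicates will then be superimposed.

**Endpoints.** We will compare height, diameter and local slope, holding colony age and agar volume constant.

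**Scope.** Conclusions will exclude architecture that depends on flagella, including their contribution to the matrix.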